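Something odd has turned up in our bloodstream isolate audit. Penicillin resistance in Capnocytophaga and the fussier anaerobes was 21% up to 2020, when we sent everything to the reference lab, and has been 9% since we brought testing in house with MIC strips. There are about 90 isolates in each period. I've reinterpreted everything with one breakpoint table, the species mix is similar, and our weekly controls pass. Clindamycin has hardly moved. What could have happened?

My best bet is that your strips are missing resistance. In these organisms they can read penicillin MICs lower than agar dilution, even with good technique. Clindamycin needn't shift, and a hardy or very susceptible control could still pass. The size of the bias is uncertain, so measure it locally.

The quickest check is nitrocefin on stored isolates called susceptible since the switch. Report positives as penicillin resistant, although a negative doesn't exclude resistance. Then retest some earlier resistant isolates with your strips, and send the recent susceptible ones, all or a random sample, for agar dilution. Confirming only resistant results can't reveal misses. Aim to miss at most 3% of reference-resistant isolates. Meanwhile, label the 9% as a probable underestimate.

A light suspension, marginal medium or early reading can also lower MICs. Use fresh cultures at McFarland 1 on supplemented Brucella blood agar for the anaerobes, or as your strip instructions specify, with suitable medium and CO2 for Capnocytophaga. Allow 48 hours or longer for confluent growth, and count colonies inside the ellipse. Add routine beta-lactamase testing and a fastidious positive control, and review the treatment of any miscalled patients. If misses persist, confirm susceptible results by agar dilution before anyone relies on penicillin.

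Also ask which method the reference lab used and whether it overrode results for beta-lactamase positives, in case those survived your reinterpretation, and check that repeat isolates and failed tests were handled alike.

If the methods agree, chance or a real shift remains plausible, as this is only about 19 resistant isolates against 8.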